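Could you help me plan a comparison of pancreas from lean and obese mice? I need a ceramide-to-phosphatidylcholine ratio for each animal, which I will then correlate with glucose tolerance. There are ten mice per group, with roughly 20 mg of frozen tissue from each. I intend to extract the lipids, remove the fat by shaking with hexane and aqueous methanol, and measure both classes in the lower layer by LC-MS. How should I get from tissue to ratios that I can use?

Settle the water content of the methanol first, because it affects the top of your ratio far more than the bottom. In one 2:1 hexane/methanol partition of mouse pancreas extract, ceramide signal in the methanol is about a quarter lower at 2% water than with none, and more than half lower at 5%. Phosphatidylcholine stays mostly in the methanol. A routine 95% methanol cleanup would depress your raw ratios while the phospholipid peaks looked fine.

1. Add deuterated ceramide and your phosphatidylcholine standard before extraction, so that they pass through every step.
2. Make a lean pool and an obese pool of extract. Dry aliquots equivalent to about 3 mg of tissue.
3. Partition each once between 2 mL of hexane and 1 mL of methanol, using anhydrous methanol for some aliquots and 2% (v/v) water for others. Vortex three times for 30 seconds each, then centrifuge at 5,000 rpm for five minutes.
4. Measure ceramide, its standard and triglyceride in both layers. Ceramide that falls in methanol and rises in hexane is being lost to the partition. A fall with no gain in hexane should send you looking for handling loss or ion suppression. A steady signal means that the water costs nothing extra.
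5. Inspect the triglyceride left in the methanol, especially for the obese pool. Ordinarily, 2% water curbs the triglyceride and cholesteryl ester carryover that anhydrous methanol allows. If too much remains, first try larger volumes or repeated partitions, and redo the ceramide check under those conditions.
6. Rely on the standard to correct the loss only if the ceramide-to-standard ratio stays constant across water levels in each pool.

Then process all twenty animals with one batch of solvent, at the least water that clears enough fat. Quantify each class against its own standard, divide ceramide by phosphatidylcholine, and take those ratios into your correlation.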